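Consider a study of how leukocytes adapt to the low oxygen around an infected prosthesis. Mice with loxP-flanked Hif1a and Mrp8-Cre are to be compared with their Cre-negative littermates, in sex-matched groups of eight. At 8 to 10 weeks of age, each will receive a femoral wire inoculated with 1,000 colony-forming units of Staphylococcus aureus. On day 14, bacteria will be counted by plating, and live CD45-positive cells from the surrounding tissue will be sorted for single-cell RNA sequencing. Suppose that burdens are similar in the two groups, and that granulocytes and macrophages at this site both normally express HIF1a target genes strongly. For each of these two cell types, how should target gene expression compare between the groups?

Your readout counts transcripts in each captured cell, so it reflects whether that cell had working HIF1a and a stimulus to activate it. With similar burdens, the stimulus should be broadly comparable, and the main question is where Cre acts.

Macrophages share progenitors with granulocytes, so I would consider whether they lose Hif1a too. Mrp8-Cre acts efficiently in the granulocyte lineage, with recombination in only a minority of monocytes and macrophages. To erase the contrast, it would have to delete both alleles in a large share of your macrophages. Even a rough allowance of 10 to 20% would leave most of their signal intact. You are also reading the two cell types separately, so a macrophage change would show up in its own cluster.

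Other things can supply or blur the same transcripts. Glycolytic genes and Vegfa have additional regulators, including inflammatory signals and, for some targets, HIF2a, so deletion will not take them to zero. RNA from broken granulocytes can also enter macrophage droplets and create a small apparent decrease there. These effects would have to dominate the cells' own strong HIF1a-driven expression to change the pattern, which is unlikely after ordinary ambient RNA correction and doublet removal.

If deletion had not happened at all, granulocytes would look alike in both groups. You should judge that from a panel of targets or from the floxed exon itself, because end-biased sequencing can still detect Hif1a transcripts lacking that exon.

I would expect clearly lower expression of targets such as Slc2a1, Ldha, Pgk1 and Bnip3 in granulocytes from Cre-positive mice than in those from their littermates. Macrophages should keep strong expression at about the same level in both groups, with any small shifts reflecting limited recombination or a response to their altered granulocyte neighbours.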